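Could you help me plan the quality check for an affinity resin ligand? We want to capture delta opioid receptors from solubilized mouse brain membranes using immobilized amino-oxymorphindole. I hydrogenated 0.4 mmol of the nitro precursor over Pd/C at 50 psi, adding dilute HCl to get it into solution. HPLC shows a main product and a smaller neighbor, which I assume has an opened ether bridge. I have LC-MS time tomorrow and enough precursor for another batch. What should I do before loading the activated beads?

Test that neighbor for chlorine before accepting the bridge-opening assignment. HCl can supply chlorine to a phenolic morphinan during Pd/C hydrogenation. The resulting amine could attach to your beads along with the intended ligand, and you could not purify it away afterward. This is an extrapolation from thin evidence on a related compound, so let your own sample decide.

First, acquire the LC-MS in positive mode. Expect your amine at 390.18 and residual nitro compound at 420.16. In negative mode, an ordinary chloride adduct could be mistaken for the byproduct.

Second, extract 424.14, which is the target plus 33.96. Monochlorination gives a companion at 426.14 with about a third of the intensity. These two should track together, normally apart from the target. Check also for your proposed over-reduction product at 392.20 and for hydroxylamine at 406.18.

Third, if the chlorine pair appears, estimate its level by HPLC and separate it before immobilization. To locate the substitution, take a proton NMR spectrum of the isolated impurity. Chlorine at the probable C-1 or C-2 position should reduce the two phenol-ring protons near 6.6–6.7 ppm to a singlet integrating for one. The shape alone is insufficient because the parent signals may overlap.

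Fourth, leave HCl out of your second batch. The smallest change is to hydrogenate the free base over Pd/C with acetic acid. Alternatively, dissolve 0.4 mmol in about 8 mL of ethanol, add wet Raney nickel in portions, and add about 3.2 mmol of hydrazine dropwise in a fume hood. Stir vigorously under nitrogen at room temperature, with a vent for evolved gas, for about an hour as the yellow fades. Filter through Celite and wash with ethanol, methanol and hot methanol. Keep the pyrophoric cake wet.

Finally, confirm the identity and purity of whichever batch you will put on the beads.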